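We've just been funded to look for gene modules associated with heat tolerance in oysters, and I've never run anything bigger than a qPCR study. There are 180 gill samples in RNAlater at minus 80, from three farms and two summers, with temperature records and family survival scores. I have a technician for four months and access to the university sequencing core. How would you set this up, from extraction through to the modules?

I'd run standard bulk RNA-seq on all 180 samples and build modules with WGCNA. Your main risk is confusing heat tolerance with farm, summer or processing batch.

1. Assemble the metadata first, including family, size, ploidy, sampling date and recent temperature. Check that families overlap across farms and summers, and involve a bioinformatician now.

2. Spend the first month piloting 12 samples. Blot off the RNAlater, bead mill about 20 mg of gill, and use an RNeasy-type column with DNase. If mucus clogs it, use TRIzol before the column.

3. Extract the rest over two months in batches of 12 to 24, balanced across farm, summer and survival score. Aim for 500 ng or more, with 260/280 near 2. Judge integrity from the traces, because oyster 28S rRNA has a hidden break that can make RIN misleading.

4. Order stranded poly(A) libraries at 20 to 30 million 150-base read pairs each. Randomise the plates, pool everything across lanes, and keep month four for repeats.

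5. Run nf-core/rnaseq against your species' genome. Oysters are highly polymorphic, so check whether mapping rates differ by family.

6. Keep genes with at least 10 counts in a quarter of samples, apply DESeq2's variance stabilising transformation, and inspect a PCA for outliers and batch effects. Even if it looks clean, check each gene's Spearman correlation with log library size, since genes that don't scale proportionally keep a trend that can create or hide modules. If well over 5% fall outside ±0.15 (the chance range for 180 samples), regress log library size out of each gene or use RUV-III. First check that library size doesn't track survival, or you could erase your signal.

7. Build a signed network with biweight midcorrelation, starting around power 12, minimum module size 30 and merge height 0.25. If site or year dominates, use consensus modules across those groups.

8. Model each module's eigengene (its summary expression) against survival, temperature, farm and summer, with family as a random effect and FDR correction. Your effective replication for survival is the number of families.

9. Check that promising modules hold in both summers, then examine their functional enrichment and hub genes.

If money is tight, 3′ tag sequencing is cheaper, provided the gene ends are well annotated.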